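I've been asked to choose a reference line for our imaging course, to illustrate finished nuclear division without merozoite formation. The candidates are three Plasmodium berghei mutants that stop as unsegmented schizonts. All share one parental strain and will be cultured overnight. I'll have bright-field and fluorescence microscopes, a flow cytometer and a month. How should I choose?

I have to certify that a step is complete in cells known to stall. Whatever is visible from earlier steps can look normal despite a later failure, so judging on that would pass too many candidates. Stem-cell-derived pancreatic progenitors can likewise carry both standard identity markers yet yield few insulin-making cells, possibly because their patterning is off.

My tempting marker would be separate DNA spots. But these parasites segregate chromosomes within an unbroken envelope, so Hoechst foci may be chromosome sets in undivided nuclei. I could end up teaching from a line whose last division fails.

So I'll count Giemsa nuclei and Hoechst foci separately, once parental controls mature: 100 schizonts per stain and line, in three experiments, binned as 2–5, 6–10 and over ten. I'll also check DNA content by cytometry. Many foci with few Giemsa nuclei would count against a candidate, though the evidence for that reading is thin and Giemsa can merge close neighbours. I'll shortlist lines that match the parent on all three measures, then image their envelopes before choosing.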